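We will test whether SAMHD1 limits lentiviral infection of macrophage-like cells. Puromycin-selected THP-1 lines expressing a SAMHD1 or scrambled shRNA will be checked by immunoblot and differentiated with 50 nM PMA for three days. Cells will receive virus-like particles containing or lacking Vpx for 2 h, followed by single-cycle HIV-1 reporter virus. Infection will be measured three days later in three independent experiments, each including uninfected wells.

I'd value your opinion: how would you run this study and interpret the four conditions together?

I'm starting from the mechanism: SAMHD1 depletes dNTPs in non-dividing cells, slowing reverse transcription, and Vpx triggers its degradation. Knockdown and Vpx should therefore relieve the same block.

Could the hairpin or selection raise infection independently? It could, but Vpx provides an independent test within each line. An unrelated increase should leave the Vpx response largely intact, so mimicking the expected pattern would require both raising infection and erasing that response. I think that is unlikely with a confirmed knockdown, unless the assay saturates. I'd therefore titrate virus to keep the best condition below roughly 30% infected.

I'd run the design as planned, matching particle doses and cell numbers, resting cells briefly after PMA, and blotting SAMHD1 in differentiated cells with and without Vpx. Uninfected wells set the background.

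I expect low infection in scrambled cells without Vpx, a severalfold or greater rise with either Vpx or knockdown, and little further gain from combining them. The key comparison is the fold effect of Vpx in each line. A much smaller effect after knockdown supports SAMHD1 restricting infection and being Vpx's main target here, while a modest remaining boost most likely reflects residual SAMHD1.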